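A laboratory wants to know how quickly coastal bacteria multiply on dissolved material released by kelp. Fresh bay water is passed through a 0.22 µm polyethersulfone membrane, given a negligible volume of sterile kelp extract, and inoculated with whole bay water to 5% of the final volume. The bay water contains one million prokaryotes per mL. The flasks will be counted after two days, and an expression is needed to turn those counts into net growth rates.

The expression follows from tracing where each cell in a flask comes from.

1. Let N be the abundance in bay water and D the inoculum's share of the volume. The inoculum supplies N × D cells per mL of mixture.

2. The remaining share, 1 − D, is filtrate. Small and slender cells cross the membrane, so filtrate contains f × N cells per mL, where f is the fraction passing. For coastal water and polyethersulfone, start with f = 0.12 and allow 0.09-0.15. Other materials give other values.

3. Adding the two sources gives N₀ = N × [D + (1 − D) × f]. Here that is 50,000 cells per mL from the inoculum plus 114,000 from the filtrate, totalling 164,000. The medium supplies more cells than the inoculum does.

4. Exponential growth over time t gives the rate k = ln(Nₜ/N₀)/t. Using N × D as the starting value adds an error of ln[1 + (1 − D) × f/D]/t. In these flasks, that is ln(3.28)/2, or about 0.6 per day, which would appear even if no cell divided.

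5. The default f has a narrow evidence base, so measure it for each water batch as filtrate count divided by whole-water count, using the actual membrane and volume. The cytometer threshold must include dim cells. Subtracting the filtrate as a blank would remove real members of the population.

6. Count each flask immediately after mixing, check the result against step 3, and use that measured N₀ in step 4. Incubate uninoculated medium as well, since its cells can grow.

It also follows that about 70% of the starting cells belong to the fraction that passed. They are unusually small and enriched in groups such as Pelagibacterales, so the rate describes a community different from the bay's. If the inoculum must dominate, try 0.1 µm filtration and recount the medium.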